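A strong ultraviolet reading from boiled bacterial spores seems to prove that they contain plenty of dipicolinic acid. Yet mutants with almost none can read high, because other, unidentified material absorbs the same light and a buffer blank cannot reveal it.

Background can also move. When silk and tissue matrix are crosslinked, the reagents dim the matrix's natural fluorescence, possibly by oxidation, masking the rise that reports crosslinking. Both readings mix the target with its surroundings.

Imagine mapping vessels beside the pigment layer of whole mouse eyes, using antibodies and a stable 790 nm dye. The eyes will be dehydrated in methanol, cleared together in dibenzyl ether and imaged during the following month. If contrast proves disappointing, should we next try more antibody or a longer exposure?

Both options assume that tissue soaking in a reagent adds little light itself, but if it does glow, boosting the reading won't identify the source. Eye tissue could supply the unwanted signal, as the spores do, with the solvent changing it, as the gel reagents do. Vessels could be obscured, or background scored as staining.

There is a nearby precedent. In mouse cochleae, the pigmented stria vascularis develops nonspecific fluorescence at 647 and especially 790 nm after one to two weeks in dibenzyl ether, even with stable dyes. The cause is unknown, and eyes may differ.

First, then, image eyes lacking primary antibody just after clearing and weekly thereafter. Rising background would implicate storage. If it rises, try the cochlear remedy: clear in batches, without rocking, and image within a week, or test whether ethyl cinnamate gives steady background and detectable vessels.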